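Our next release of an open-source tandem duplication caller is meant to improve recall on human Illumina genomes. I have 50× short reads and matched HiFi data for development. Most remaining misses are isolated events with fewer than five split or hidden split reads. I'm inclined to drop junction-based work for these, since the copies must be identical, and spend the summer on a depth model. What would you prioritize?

Junction evidence appears when distinctive sequence gets read correctly. Roughly three quarters of unsupported duplications in such data have distinctive junctions, but most get very few correct reads, so diagnose before redesigning.

For a few dozen misses and supported controls, assemble verified HiFi alleles. Compute the share of read-length breakpoint windows scoring better against the duplicated reference than the original. Then count real reads matching each allele perfectly across a breakpoint.

Shares under 0.3 need longer reads. From 0.5 upward, scarce perfect reads warrant rechecking the allele, then inspecting for noisy, absent or mismapped reads. Direct threshold tuning at events where both numbers are high.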